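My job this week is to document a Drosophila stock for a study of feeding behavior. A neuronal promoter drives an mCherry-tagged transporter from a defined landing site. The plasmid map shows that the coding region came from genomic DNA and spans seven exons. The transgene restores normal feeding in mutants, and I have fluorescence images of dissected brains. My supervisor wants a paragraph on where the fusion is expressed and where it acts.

The usual approach is to assign the promoter's pattern to the transgene, but that overlooks enhancers in the six native introns. Even a single-copy germline construct in worms can be expressed in the gut, possibly through intronic GATA sites. I cannot say how likely something similar is here, and brain images will not tell me.

I will list the native sequence and scan both intron strands for sites of tissue-defining factors, remembering that short matches are often accidental. Then I will survey the whole fly, including the gut, with long exposures. From each tissue's intensity I will subtract the mean of age-matched untagged flies imaged identically. An excess beyond their variation that is specific to mCherry and recurs in independent insertions is probably real.

If I find one, I will look for local transgene RNA and build a cDNA version with synthetic introns at the same landing site. I will credit neurons with the rescue only once that version proves confined to them and still restores feeding.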